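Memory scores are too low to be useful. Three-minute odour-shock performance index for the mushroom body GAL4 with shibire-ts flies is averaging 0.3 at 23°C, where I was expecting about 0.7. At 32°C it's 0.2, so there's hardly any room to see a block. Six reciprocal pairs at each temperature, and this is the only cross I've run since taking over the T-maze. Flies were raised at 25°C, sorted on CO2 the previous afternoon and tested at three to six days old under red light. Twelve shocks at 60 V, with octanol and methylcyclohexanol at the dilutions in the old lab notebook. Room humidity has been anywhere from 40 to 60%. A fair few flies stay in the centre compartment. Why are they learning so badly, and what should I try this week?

I suspect the assay first, especially odour balance and shock delivery, but one cross can't tell you. This week, run Canton-S or your usual wild type alongside it at 23°C, about six reciprocal pairs each.

If wild type also scores poorly, start with fresh odours. Adjust the dilutions until naive flies clearly avoid each against air but split evenly between them, and match airflow in both arms, checking for leaks. Next, clean the grid, measure the voltage on it and test shock avoidance, trying 90 V if that is weak. Bring humidity to 70 to 80%, since dry air makes shocks less effective. Flies lingering in the centre suggest poor airflow or sluggishness, so check alignment, transfer gently and allow two full minutes for the choice. Use about 100 flies per run, and skip CO2 or allow two days' recovery.

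If wild type reaches about 0.7, suspect the genotype, because strong shibire-ts expression can impair neurons even at permissive temperature. Test each parent line crossed to wild type. If both learn well, rear the experimental cross at 18°C or use a weaker insertion. If either learns badly, outcross it for five or six generations.

Set up the 18°C crosses today, as they take about three weeks, and postpone 32°C runs until controls reliably exceed 0.6.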